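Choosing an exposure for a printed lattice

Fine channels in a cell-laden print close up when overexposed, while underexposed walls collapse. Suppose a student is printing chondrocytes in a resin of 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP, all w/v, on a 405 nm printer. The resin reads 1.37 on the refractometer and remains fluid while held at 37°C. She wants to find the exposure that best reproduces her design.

An ordinary dose series is appropriate. Iodixanol causes failures when unmodified collagen is expected to set by warming, because it suppresses the assembly of fibrils. This resin instead cures through light-driven covalent bonds between norbornene and thiol groups, so fluidity before exposure is normal and useful. The student should print test lattices at several doses on either side of 500 mJ/cm², rinse out uncured material with warm buffer, and choose the lowest dose that gives continuous walls and open channels. Stiffness is best measured after equilibration, since prints can soften in buffer.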